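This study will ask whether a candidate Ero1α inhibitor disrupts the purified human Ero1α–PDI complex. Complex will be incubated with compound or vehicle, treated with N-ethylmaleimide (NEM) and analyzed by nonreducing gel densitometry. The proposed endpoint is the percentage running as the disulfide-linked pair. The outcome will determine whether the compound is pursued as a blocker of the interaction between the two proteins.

The endpoint will be treated as a lower limit on bonding in each arm. Even without inhibitor, more than four fifths of this 1:1 complex runs unlinked after NEM, whereas only about a tenth does when PDI's resolving Cys400 is changed to alanine. A weaker band could thus mean either fewer bonds in the folded complex or fewer surviving preparation.

Wild-type and C400A complexes will each be incubated with compound or vehicle, then re-isolated through Ero1α under native conditions so that released PDI is removed. One portion will be reduced to estimate the partner ratio. An equal portion will receive 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 5 minutes at 95°C.

Each arm will have three separate entries: the wild-type limit, the partner ratio and C400A linkage. We will not use the last two to correct the first, since association need not be covalent and the mutant may trap an otherwise short-lived bond.

The compound will advance as an interaction blocker if it reproducibly lowers the PDI retained in the wild-type complex. A change in the linked band alone will send it for further mechanistic work.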